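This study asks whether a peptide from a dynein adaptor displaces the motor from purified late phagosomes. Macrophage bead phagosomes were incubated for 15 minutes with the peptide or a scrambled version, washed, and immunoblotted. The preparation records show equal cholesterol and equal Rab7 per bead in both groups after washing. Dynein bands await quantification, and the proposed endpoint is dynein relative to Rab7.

Rejecting this endpoint because Rab7 recruits dynein would discard a valid measurement. The ratio misleads when treatment removes the reference. Cholesterol extraction, for example, can halve Rab7 while merely dispersing dynein, mimicking a doubling. Evidence for that varies among laboratories, so reference retention should be checked locally.

Our records supply that check, since Rab7 per bead is unchanged. We will therefore divide background-corrected dynein by Rab7 within the linear range, express each result relative to its scrambled control, and interpret a consistent decrease across preparations as displacement.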